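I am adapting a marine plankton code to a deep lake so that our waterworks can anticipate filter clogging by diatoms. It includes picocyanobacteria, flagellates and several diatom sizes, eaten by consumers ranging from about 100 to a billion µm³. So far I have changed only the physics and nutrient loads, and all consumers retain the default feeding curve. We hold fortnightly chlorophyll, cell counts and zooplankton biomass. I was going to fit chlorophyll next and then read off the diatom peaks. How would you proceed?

Start by making larger consumers require more food before they begin feeding. A refuge common to them all tends to favor picocyanobacteria, so you could fit chlorophyll well and still forecast almost no diatoms.

Use T = 0.012·V^0.27, with consumer volume V in µm³. Your thresholds will span roughly 0.04 to 3 mmol C/m³, letting small consumers suppress small algae while bigger algae build up.

For each consumer, add up prey carbon weighted by size preference and subtract T. Call this X, setting negative values to zero. Apportion a specific ingestion of gmax·X/(X + k)·(1 − exp(−ΛX)) across its prey, keeping your maximum rate gmax and half-saturation k, with Λ = 1 m³/mmol C.

Before any other fitting, add two otherwise identical runs, one with 0.025 replacing 0.012 and one with a constant threshold. Judge all three on seasonal group biomass and zooplankton carbon relative to phytoplankton carbon. This is a provisional marine scaling, so your lake records must justify it. Inspect the largest diatoms separately, as they may still fail to persist.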